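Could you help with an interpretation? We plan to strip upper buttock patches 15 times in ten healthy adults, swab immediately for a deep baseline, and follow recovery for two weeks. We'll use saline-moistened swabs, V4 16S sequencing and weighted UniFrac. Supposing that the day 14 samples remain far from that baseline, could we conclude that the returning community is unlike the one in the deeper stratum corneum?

Your reference would be collected from whatever the injury leaves behind. When a treatment removes the very thing being measured, a sensitive assay can still return a profile, but it describes background contamination. Real samples will look unlike it however well they recover.

Skin bacteria live mainly in the outer layers, and on the upper buttock their DNA can be undetectable by about 15 strips. Your large distance might therefore just separate skin from reagent contaminants. You could reject a resemblance to the deep community without ever having sampled it.

Keep 15 strips for the wound, but take the deep baseline at about 10. Results differ between labs, so first run 16S qPCR after 0, 5, 10 and 15 strips with your own tape, and choose the deepest level reliably above air-exposed swabs. On day 0, swab separate intact, 5-strip and 10-strip patches on one buttock. On the other, make one wound patch for each visit, and swab it only then. Report each person's distances to both their surface and deep baselines.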